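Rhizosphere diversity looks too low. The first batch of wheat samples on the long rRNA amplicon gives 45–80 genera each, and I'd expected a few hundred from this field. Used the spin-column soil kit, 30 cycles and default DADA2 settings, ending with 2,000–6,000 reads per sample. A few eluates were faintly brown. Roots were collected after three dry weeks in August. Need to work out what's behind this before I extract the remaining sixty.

My best bet is that shallow sequencing plus DADA2 is discarding the rare genera. Most long reads from soil are unique, and DADA2 needs repeated error-free copies to call a variant. I can test that on the existing data before extracting anything.

1. I'll tabulate reads at each step, then classify the quality-filtered reads directly, without denoising, and compare at equal depth. A big loss at denoising and a jump in genera would confirm it. The fix is direct classification or clustering, or, if I need variants, pooled DADA2 with PacBioErrfun and BAND_SIZE=32, assuming HiFi reads. I'll also check that any length filter allows for ITS variation.
2. Depth probably adds to it, since 2,000–6,000 reads is thin for rhizosphere. If rarefaction curves from the undenoised reads are still climbing, I'll aim for 20,000–30,000 per sample. I also need to count wheat organelle reads and those unassigned at genus level. If many are unassigned, I'll classify the extracted 16S portion against SILVA.
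3. The brown eluates suggest humic inhibition, and 30 cycles adds bias and chimeras. If brown samples are no poorer than clear ones, inhibition isn't the main cause. I'll amplify two of each neat and at 1:10, and stronger bands after dilution would mean adding an inhibitor cleanup. I'll also check that the DNA is comfortably longer than the amplicon, and try 25 cycles.
4. The long assay can miss even abundant genera in some samples while detecting them in others, and more depth may not recover them. Not every workflow does this, so I'll check mine by running a mock community now and looking for every bacterial member, though a pass only validates those strains.
5. The dry spell may have lowered diversity somewhat. Enrichment of Streptomyces and other actinobacteria would fit, but I'd only accept that explanation after the other checks.

If reanalysis doesn't settle it, or I need to claim a genus is absent, I'll run V4 on six of the same extracts and compare at matched depth, sample by sample. A few hundred genera, or abundant ones missing from the long reads, would implicate the long assay, making V4 the better choice for richness. Low counts with both would point to extraction or the field itself.

The remaining sixty stay frozen until then. If the analysis explains it, I'll keep the same kit so the batches remain comparable, and include a blank and a mock community.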